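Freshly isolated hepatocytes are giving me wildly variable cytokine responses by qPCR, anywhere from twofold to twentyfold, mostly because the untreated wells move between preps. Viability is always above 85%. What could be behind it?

My best bet is that your untreated cells are already responding to the isolation, by a different amount each time. Perfusion and plating induce inflammatory and acute phase genes in perfectly viable cells, and a baseline shift of just over three cycles explains your whole range.

I'd consider these causes, in order:

1. Recovery is incomplete or inconsistent. Standardise digestion time and collagenase lot, wash after two to four hours of attachment, and stimulate at a fixed time about 18 to 24 hours after plating. Waiting several days brings dedifferentiation.
2. Kupffer cell carryover varies, supplying cytokines of its own. Use two or three washes at 50 g for two to three minutes, adding a Percoll spin if needed.
3. Endotoxin is coming from collagenase, BSA or serum, which compounds any carryover. Use low-endotoxin reagents and stick to single lots.
4. Culture conditions differ. Match attached density and dexamethasone, which suppresses many inflammatory genes but enhances some IL-6 responses. Add cytokine or vehicle in a small volume, without a full medium change.
5. The baseline is poorly measured. Untreated Cts above about 33 are noisy, so use more cDNA. Normalise to two validated references, such as Tbp and Hprt, since Actb shifts during culture.

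Start with your existing raw Cts, which will expose late baselines or moving references. Then, on the next two or three preps, collect untreated cells at isolation and at 4 and 24 hours. Measure your targets alongside Fos, Egr1, Tnf, Il1b and a macrophage marker (Clec4f in mouse). An early peak that settles suggests isolation stress. A baseline that tracks the macrophage marker suggests carryover, while persistent inflammation at similar purity makes reagents worth testing for endotoxin.

If the baseline still wanders, plot untreated and stimulated ΔCt values, paired by prep, and treat each prep as one replicate. When stimulated levels agree, much of the apparent inconsistency comes from dividing by a small, moving number.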